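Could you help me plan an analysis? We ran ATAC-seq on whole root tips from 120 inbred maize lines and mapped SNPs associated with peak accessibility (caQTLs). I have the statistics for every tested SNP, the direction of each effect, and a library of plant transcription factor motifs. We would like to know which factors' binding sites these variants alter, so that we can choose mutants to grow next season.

Root tips contain many cell types. In a genome-wide comparison, unrelated caQTLs and idle motif matches can swamp a factor confined to the endodermis, so plan to test each cell type's regions separately.

Find single-cell ATAC data from maize root tips of the same age. Another genotype will do, since you only need coordinates. Define regions for each cell type, keeping widely open regions as their own set.

Within each set, compare caQTLs with tested, non-associated SNPs **from that same set**. Controls from elsewhere would let ordinary endodermal motif content pass for a genetic effect.

For every motif, subtract the less accessible allele's score from the more accessible allele's. Start by calling absolute differences above 2 altered, and vary that cutoff to suit your scale. Apply Fisher's exact test to altered and unaltered counts, correcting across all motifs and sets. Keep the genome-wide test for broadly acting factors.

Evidence for the gain is limited, so compare your hits with a covariate-matched pooled test. Before ordering mutants, check that the affected regions are open where each candidate is expressed.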